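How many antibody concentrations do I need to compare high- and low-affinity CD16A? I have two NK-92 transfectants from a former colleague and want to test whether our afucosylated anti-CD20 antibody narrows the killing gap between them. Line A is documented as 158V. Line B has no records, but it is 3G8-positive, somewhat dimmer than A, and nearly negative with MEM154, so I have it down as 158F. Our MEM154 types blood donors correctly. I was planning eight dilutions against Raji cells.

Sequence both lines before you design the titration, because you may be comparing V with V. NK-92 cells expressing V can stain clearly with 3G8 and barely with MEM154, probably because they display far less receptor than blood NK cells. Correct donor typing does not validate the reagent at that density.

Amplify CD16A cDNA and read residues 48 and 158. Include parental NK-92, which retains endogenous FCGR3A, and a control without reverse transcriptase. Until then, label B "CD16A-positive by 3G8; residue 158 undetermined." If it proves to be V, obtain a verified F line.

With a confirmed pair, match culture conditions and approximate 3G8 signal, remembering that 3G8 binds V somewhat better. Eight dilutions are a reasonable start if they run from minimal killing to saturation. Concentrate them below saturation, since the variants can kill similarly at high doses, and consider a second target because F's disadvantage depends on the target. For the same reasons, the killing curves cannot tell you which variant B carries.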